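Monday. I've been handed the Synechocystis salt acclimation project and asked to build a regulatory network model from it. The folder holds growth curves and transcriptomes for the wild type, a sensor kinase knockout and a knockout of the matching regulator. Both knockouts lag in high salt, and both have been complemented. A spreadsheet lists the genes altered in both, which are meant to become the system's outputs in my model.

First I need a fully segregated strain with both genes deleted, because its comparison with the wild type should supply my candidate outputs. The spreadsheet's overlap looks persuasive, but every mutant behind it still has one of the proteins. An abandoned kinase might signal to the wrong regulator, and an abandoned regulator might stay phosphorylated by other donors. I could end up modelling connections that exist only in mutants. The complementation doesn't reassure me, as it would cure those problems too.

I'll request an unmarked deletion and a derivative with both genes restored near native levels, then run them beside the existing strains with matched vectors.

If the double lags and the pair rescues it, I can make normal acclimation depend on the system. If its confidence interval excludes a meaningful lag, that dependency stays out for these conditions. Transcripts that shift only in the singles get flagged as possible side effects.

Cross-talk is only a hypothesis with thin support. Should the double prove normal, I'll return each gene separately and watch for the lag.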